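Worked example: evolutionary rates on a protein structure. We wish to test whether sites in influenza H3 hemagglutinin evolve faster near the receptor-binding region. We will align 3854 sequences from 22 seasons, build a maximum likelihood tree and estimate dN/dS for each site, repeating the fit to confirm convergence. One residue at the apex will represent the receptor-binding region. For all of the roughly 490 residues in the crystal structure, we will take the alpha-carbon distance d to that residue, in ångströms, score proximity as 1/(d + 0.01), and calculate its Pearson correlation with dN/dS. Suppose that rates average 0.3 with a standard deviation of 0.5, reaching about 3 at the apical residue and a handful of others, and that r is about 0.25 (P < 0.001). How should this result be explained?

Suppose we announce that sites evolve faster near the receptor-binding region, and the analysis turns out not to show it. The alignment was sound, the fit converged and the P value was small, so where would we look? None of those checks examines the proximity score.

We included all the residues, which means we included the reference itself. Its distance is zero, so it scores 1/0.01 = 100. Its nearest neighbours, about 3.8 Å away, score about 0.26, and most residues score roughly 0.01 to 0.05. Our scatter plot is therefore 489 points pressed against one axis and a single point far away, which supplies more than 99.9% of the variance in proximity.

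How much correlation can that point make alone? When a predictor effectively marks one observation, r is approximately that observation's standard score divided by the square root of the sample size. The apical rate lies (3 − 0.3)/0.5 = 5.4 standard deviations above the mean, and the square root of 490 is about 22. That gives r of about 0.24, essentially our whole result. We could shuffle the rates among all the other residues and get almost the same number, while even a strong real gradient would add only a few thousandths.

The P value does not rescue us, because its normal-theory calculation is unreliable with one extreme point and such skewed rates. Any of the handful of fast sites would give a similar r if chosen as the reference, wherever it lay.

We should explain r = 0.25 as an artefact of including the reference residue. It tells us that this one residue evolves quickly and leaves the spatial question untested. We should drop that residue, recompute with 1/d, and check a plot and rank correlation of rate against distance. A real gradient may well appear, but this number is not evidence for it.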